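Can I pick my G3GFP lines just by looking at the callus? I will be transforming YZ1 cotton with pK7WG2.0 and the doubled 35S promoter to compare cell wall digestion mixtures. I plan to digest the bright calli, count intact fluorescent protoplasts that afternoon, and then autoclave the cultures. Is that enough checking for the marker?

Yes, it is. G3GFP becomes a poor choice when cotton is taken through regeneration, because it goes pale in somatic embryos at around four months while sfGFP and Clover keep their brightness. Your measurements finish with protoplasts made directly from callus, where G3GFP is strong, so later fading cannot touch your counts. You have no need to reclone or grow embryos. Choose several independent lines that glow clearly above empty-vector callus, and go ahead with the digestions.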